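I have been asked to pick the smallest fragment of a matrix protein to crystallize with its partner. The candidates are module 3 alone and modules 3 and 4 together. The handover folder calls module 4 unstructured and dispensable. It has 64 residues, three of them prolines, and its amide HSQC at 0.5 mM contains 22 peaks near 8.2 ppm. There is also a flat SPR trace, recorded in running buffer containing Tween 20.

Before I cut module 4, I need to know where its other peaks went. I expect 60, after subtracting the prolines and the first residue. Overlap could hide some, but a folded module in slowly tumbling aggregates would also show little beyond its floppy parts.

My first job is therefore a new spectrum at roughly 20 μM, followed by CHAPS additions up to roughly 10 mM, with pH and temperature fixed. I will book long runs and try both changes together before giving up. Dispersed peaks returning, with a total nearing 60, would suggest a fold. I don't know how often this happens, so I want a size-exclusion profile as well.

The SPR trace cannot justify the cut either, because detergent might have interfered. I will observe the ¹⁵N-labeled partner in detergent-free buffer, add slightly more than one equivalent of unlabeled module 4, and measure both peak heights and positions. Binding to an aggregate could simply erase signals. A nonbinding module will be my control. Finally, I will compare the two candidates' affinities, and keep module 4 if it strengthens binding.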